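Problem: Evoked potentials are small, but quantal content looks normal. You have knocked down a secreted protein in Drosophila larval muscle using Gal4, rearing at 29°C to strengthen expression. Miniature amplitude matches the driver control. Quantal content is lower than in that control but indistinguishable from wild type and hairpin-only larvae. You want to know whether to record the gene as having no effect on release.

Likely cause: The knockdown may have removed compensation. In warm-reared larvae, a muscle driver alone can cut quantal size by roughly a third, and release rises to offset it. Losing that rise returns quantal content to the wild-type level, so demanding a difference from every control discards real hits.

Remedy: Rear all genotypes together, giving the heterozygous driver control a neutral hairpin. Calculate quantal content per junction as mean evoked amplitude over mean miniature amplitude. Compare driver with wild type first, because evidence for the offset is limited and does not cover RNAi. Then test the knockdown against the driver control, and hairpin-only larvae against wild type. Matching miniatures with lower quantal content could mean either lost compensation or reduced baseline release.

Confirmation: Repeat at 25°C, since heat itself can limit compensation, and verify knockdown because cooling weakens Gal4. Check input resistance and bouton number. Claim a homeostatic defect only after showing that a comparable receptor impairment is compensated under your conditions.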